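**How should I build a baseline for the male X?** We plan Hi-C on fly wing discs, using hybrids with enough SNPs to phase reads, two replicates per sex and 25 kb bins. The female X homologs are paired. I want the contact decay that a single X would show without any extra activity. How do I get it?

**Best answer:** You need to predict how half of a joined structure behaves by itself. Sorting the signal from the intact structure can't tell you, because each half was still being held by the other when you measured it.

Phased female reads thus describe a paired X. Dropping their inter-homolog contacts steepens the curve, and against that baseline you would overestimate the effect of male activity.

Simulated unpairing gives shallower decay even at fixed chromatin states, probably because the freed fibre bends more easily. Matching depth won't account for that, so model the baseline. Using state-labelled 10 kb beads, tether homologs at about 100% of active, 75% of Polycomb and 50% of other beads. Rerun with the copies apart and untethered, altering nothing else. Count contacts within 160 nm over a few hundred trajectories, fit 50–375 kb, and add the unpaired-minus-paired difference to your unphased female slope as a model-based estimate.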